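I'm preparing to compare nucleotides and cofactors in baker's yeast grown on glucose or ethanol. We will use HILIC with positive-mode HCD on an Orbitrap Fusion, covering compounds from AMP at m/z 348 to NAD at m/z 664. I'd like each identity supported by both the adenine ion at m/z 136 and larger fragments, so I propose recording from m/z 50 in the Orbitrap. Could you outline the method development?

Begin by finding out whether recording from 50 costs you the larger fragments. It causes no such trouble on a Q Exactive, but a Fusion can lose much of the signal above roughly five times the scan's starting value. You could see a clear adenine ion, which many of your compounds share, and little of what distinguishes them above 250. The size of the loss hasn't been pinned down, and laboratories don't all find it.

The most important step is a short infusion. Choose a standard near m/z 400 with product ions on each side of 250. Hold the source, collision energy and all other settings constant while toggling the start between 50 and 85 several times. Tabulate unnormalized intensities. You have the problem if ions above 250 are reproducibly stronger at 85 and those from 85 to 250 are nearly unchanged.

If so, take 85 as a serviceable setting that hasn't been optimized. It keeps your adenine ion. Check that your standards now display their expected large fragments and agree well with the library.

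Next, consider NAD, whose fragments at m/z 524 and 542 may remain weak because five times 85 is only 425. Infuse it and compare 85 with a higher start. If those ions improve, try one fifth of the heaviest one you need, or about 110. That figure is only a projection from the fivefold pattern, and it would cost you small ions such as the ribose fragment at 97.

Finally, if any assignment requires an ion below 85, try adding a scan or injection from 50. I can't promise a benefit, so confirm that the ion appears before spending the cycle time or extra sample and instrument hours.

Base the yeast method on 85 if the first infusion strengthens only the heavier ions. If it leaves them no stronger, proceed with 50.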